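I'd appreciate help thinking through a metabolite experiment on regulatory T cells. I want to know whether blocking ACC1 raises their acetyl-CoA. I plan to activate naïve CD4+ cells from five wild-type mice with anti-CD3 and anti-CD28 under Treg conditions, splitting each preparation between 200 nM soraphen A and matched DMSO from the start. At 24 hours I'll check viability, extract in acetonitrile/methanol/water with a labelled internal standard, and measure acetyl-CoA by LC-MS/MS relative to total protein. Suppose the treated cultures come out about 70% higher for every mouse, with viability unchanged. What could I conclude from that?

You could conclude that soraphen A raises total acetyl-CoA by about 70% in CD4+ cells during early Treg differentiation. That fits ACC1 blockade, since ACC1 consumes acetyl-CoA to make malonyl-CoA and is the predominant isoform in these cells.

Might smaller treated cells inflate a value expressed per protein? Protein per cell would have to fall by roughly 40% with acetyl-CoA per cell unchanged, and even that would mean a higher concentration, because protein broadly tracks cell volume. Splitting each preparation controls for differences between mice, the labelled standard corrects for recovery and ion suppression, and unchanged viability argues against selective death. A consistent rise across all five mice is convincing.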